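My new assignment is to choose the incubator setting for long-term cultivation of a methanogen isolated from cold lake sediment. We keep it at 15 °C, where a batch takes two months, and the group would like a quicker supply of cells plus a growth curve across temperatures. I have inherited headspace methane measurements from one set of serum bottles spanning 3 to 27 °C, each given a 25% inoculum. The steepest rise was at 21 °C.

What we need is a temperature that works transfer after transfer. These bottles only show log2(1/0.25) = 2 doublings by cells raised at 15 °C. A slow, cold-adapted ammonia oxidizer can lead early at a warm temperature and still be deteriorating in its third passage. Support for that is slim, and I do not know whether it extends to this methanogen, but moving our stocks on this evidence could cost us the culture.

So I will run triplicate lines at 18, 21 and 24 °C beside a 15 °C reference for three passages at minimum. I will use the same dilution and transfer at the same amount of methane produced. Since methane mostly stays behind at transfer, I will get growth rates from the exponential slope of ln(methane production rate) against time. I will record final methane too.

Any temperature where rate or yield keeps slipping against the reference is disqualified, and ambiguous ones get further passages. I will recommend the quickest stable setting.

I should warn the group today that the full curve could take a year or longer, given the coldest bottles.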